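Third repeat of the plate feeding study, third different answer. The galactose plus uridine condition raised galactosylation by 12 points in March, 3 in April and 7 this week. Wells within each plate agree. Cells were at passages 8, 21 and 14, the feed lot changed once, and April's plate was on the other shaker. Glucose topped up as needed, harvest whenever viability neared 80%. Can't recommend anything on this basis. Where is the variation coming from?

Passage is my first suspect, because your response falls in order: 12 points at passage 8, 7 at passage 14 and 3 at passage 21. Three runs can't prove that, and these could also contribute:

- Glucose and harvest timing both floated. Glucose competes with galactose uptake, and galactosylation often falls late in culture. Top up daily to one target, around 4 g/L if that avoids depletion, and fix the harvest day.
- Feed lots can differ in manganese, which galactosyltransferase needs. Reserve one lot, or try adding 1 µM manganese to blunt the differences.
- The other shaker may change aeration or evaporation, but can't explain March versus this week. Stick to one.

First compare the untreated controls, glucose logs and harvest days across runs. If the controls rose while treated wells stayed level, the treatment may simply be reaching a ceiling.

Then run early and late passage cells side by side, with and without supplement, on both feed lots if you still have them. In triplicate that's 24 wells, with glucose, harvest day and shaker fixed. Reanalyse retained samples from all three runs in the same batch to exclude assay drift.

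If passage matters, set a limit and check that it covers production cell age. If neither factor does, repeat twice under the fixed protocol. For now, you can report that the treatment raised galactosylation in all three runs, by 3 to 12 points.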